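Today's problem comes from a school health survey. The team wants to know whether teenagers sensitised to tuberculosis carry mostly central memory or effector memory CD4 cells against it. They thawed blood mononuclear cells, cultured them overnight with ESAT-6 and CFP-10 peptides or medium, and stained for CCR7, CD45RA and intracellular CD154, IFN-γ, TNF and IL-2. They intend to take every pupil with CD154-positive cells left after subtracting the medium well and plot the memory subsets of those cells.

Before we plot anything, we have to ask whose cells belong in the figure. After overnight culture, CD154 can have a high non-specific background. Subtraction removes its average level, but leaves the counting noise and any non-specific activation caused by stimulation. You could end up admitting half or more of the pupils who are negative by interferon-gamma release assay, or IGRA. CD154 alone may also barely move when someone converts to IGRA-positive, while the cytokines rise clearly.

So the first step matters most. Count CD4 cells making any of IFN-γ, TNF or IL-2. CD154 is still informative alongside a cytokine, but tabulate cells expressing it alone separately.

Second, look at each marker's raw frequency in medium, so that you know how much background you have.

Third, compare each pupil's two wells using positive and total cell counts. Use the Bayesian mixture model MIMOSA or, failing that, one-sided Fisher's exact tests with Benjamini–Hochberg correction.

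Fourth, demand both a false discovery rate of at most 0.01 and a stimulated frequency at least three times background. Going from 0.02% to 0.14% meets the fold requirement. Going from 0.20% to 0.32% does not, although the difference is identical.

Fifth, plot CCR7 and CD45RA on the cytokine-positive cells of responders only. Memory proportions are not corrected for background, so a non-responder's plot would largely describe unrelated cells. Expect this strictness to cost you some weak responses, perhaps a third of recent converters.

Finally, check the readout. The evidence against CD154 is thin, laboratories disagree, and some of that signal could be real IFN-γ-independent immunity. Put local IGRA-negative and IGRA-positive donors through the same protocol, ideally with samples spanning conversion, and see which readout separates them. Your medium wells cannot answer that question.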